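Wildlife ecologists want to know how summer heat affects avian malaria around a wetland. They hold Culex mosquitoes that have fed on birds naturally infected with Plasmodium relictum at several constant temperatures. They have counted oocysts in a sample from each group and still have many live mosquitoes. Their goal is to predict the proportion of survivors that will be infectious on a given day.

**Question 1. Are the oocyst counts enough?**

No. They capture early losses, but oocysts may later be cleared or never burst. For Plasmodium falciparum in laboratory Anopheles gambiae, the share of oocyst carriers that become gland-positive is almost 100% at moderate temperatures, yet tumbles above 28 °C to roughly a seventh at 30 °C. That value is tentative and cannot be transferred to bird malaria, but it shows why the ecologists must measure this conversion themselves.

They should write p(t) = O × C × F(t), multiplying oocyst prevalence, conversion and the fraction of successful infections finished by day t. Deaths are modelled separately.

**Question 2. What should they collect and fit?**

They should examine glands from 10–60 mosquitoes per group daily until prevalence plateaus, which may take months in the cold. Temperatures near the limits need bigger samples and one-degree spacing.

They then fit midgut and gland data together, with gland positives binomial at probability p(t) and F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k]. The mean parameter μ and dispersion k describe zero-truncated negative binomial oocyst loads, while G is the cumulative gamma distribution of development times. Fits at individual temperatures come first and guide the pooled curves, such as one logit-quadratic for O and another for C.

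**Question 3. How should they check and use the estimates?**

Fitted C should match the gland plateau divided by oocyst prevalence. If half had oocysts and gland prevalence settled at a tenth, C would be 0.2. A low value that kept rising would instead indicate delay.

Later experiments with only oocyst data can borrow C for the same pairing and temperature, carrying forward both uncertainties. Since C is conditional on oocysts, no loss is counted twice. Fluctuating wetland temperatures need fresh measurements, and gland positivity does not give the chance that a bite infects a bird.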